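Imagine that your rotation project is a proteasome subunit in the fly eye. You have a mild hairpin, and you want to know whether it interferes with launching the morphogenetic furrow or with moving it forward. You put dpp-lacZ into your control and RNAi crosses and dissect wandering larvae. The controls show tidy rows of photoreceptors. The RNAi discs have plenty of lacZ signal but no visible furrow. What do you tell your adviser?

Tell her you need another cross. So far, you have seen what the hairpin does in the company of dpp-lacZ. A healthy disc has reserves, so it can shrug off a small disturbance. A depleted disc may have none left, and this reporter can make a furrow that would have crawled fail to appear altogether. Plentiful lacZ doesn't rule that out. We don't know how widespread the effect is, and its mechanism is unsettled.

So grow four sets of siblings in one incubator. All get the driver, and they carry the hairpin, the reporter, both, or neither. Stain for Elav, count discs with furrows, and measure the eye field and the proportion that has differentiated.

Now, does the hairpin hurt more when the reporter is there? If so, you have crossed in a modifier. Look at the knockdowns without it. If they have posterior medial photoreceptors, initiation happened, and any stalling came later. Measure Dpp activity in those animals with phospho-Mad. The reporter earns your trust only when both knockdowns are equally affected and could still be worse.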